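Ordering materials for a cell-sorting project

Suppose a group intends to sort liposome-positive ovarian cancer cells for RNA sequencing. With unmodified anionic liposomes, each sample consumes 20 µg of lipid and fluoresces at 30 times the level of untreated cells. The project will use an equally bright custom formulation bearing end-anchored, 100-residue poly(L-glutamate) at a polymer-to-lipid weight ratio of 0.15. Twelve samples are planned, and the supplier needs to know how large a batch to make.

Fluorescence from unmodified liposomes reflects binding that a coating can take away. Crowded, end-anchored poly(L-glutamate) can remove about nine tenths of that association while leaving charge similar. Simply ordering 12 × 20 = 240 µg could therefore leave the cells too dim to sort cleanly.

Let r be coated association relative to bare. At r = 0.1, the expected signal is 1 + 0.1 × (30 − 1), or about four times background. Restoring it requires roughly 240/r µg, so budget 2.4 mg plus pilot material.

Before committing, test bare liposomes at the normal dose against coated ones at 1, 3, 10 and 20 times that dose. Calculate r from background-subtracted signal per dose in the linear range, interpolate the working dose, and check viability and wash background. This matters because the estimate comes from one ovarian line and extra lipid may not restore the signal.

The order changes with the coating. Poly(L-glutamate) adsorbed over poly(L-arginine) can increase association about tenfold, and anchored hyaluronan can increase uptake by CD44-rich liver cancer cells. Measure r before buying extra of either.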